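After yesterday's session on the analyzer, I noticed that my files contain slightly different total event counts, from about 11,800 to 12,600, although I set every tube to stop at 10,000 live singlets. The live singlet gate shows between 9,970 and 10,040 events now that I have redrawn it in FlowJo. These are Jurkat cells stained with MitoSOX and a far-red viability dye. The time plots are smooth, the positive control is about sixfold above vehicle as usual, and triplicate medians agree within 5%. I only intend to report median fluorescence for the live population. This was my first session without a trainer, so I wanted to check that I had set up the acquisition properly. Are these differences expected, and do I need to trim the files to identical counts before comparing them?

Yes, those differences are expected, and you don't need to trim anything. Your acquisition sounds correctly set up.

The stopping rule counts only events inside the live singlet gate, but the file also keeps the debris, doublets and dead cells recorded along the way. Their share varies between tubes, so each needs a different total to reach 10,000. Yours work out to roughly 79 to 85% live singlets, which is reasonable for stained Jurkats. The counts of 9,970 to 10,040 simply reflect your FlowJo gate sitting slightly differently from the one on the instrument.

A median doesn't require equal event counts, and about 10,000 cells gives a very precise estimate. Your smooth time plots, usual positive control and tight triplicates all support using the data as they are.

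Apply the same gates across the samples and export the live singlet MitoSOX medians. If the triplicates came from one culture, average them and count that as one independent experiment. Save the acquisition settings and FlowJo workspace as templates, and you can run your next session the same way.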